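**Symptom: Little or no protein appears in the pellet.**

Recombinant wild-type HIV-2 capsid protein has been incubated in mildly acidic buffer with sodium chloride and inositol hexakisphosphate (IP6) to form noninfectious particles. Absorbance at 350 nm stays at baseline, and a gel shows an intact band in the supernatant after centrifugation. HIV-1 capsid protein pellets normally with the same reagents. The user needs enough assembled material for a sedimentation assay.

The telling detail is that the salt is a chloride. It supports HIV-1 assembly but appears to inhibit HIV-2, so the positive control does not validate this buffer. Even 3 M NaCl, IP6 and days of waiting are unlikely to help.

**Remedy:** Replace the NaCl with 1 M potassium glutamate. Sodium glutamate also serves, since the anion is what matters, but acetate is unreliable. Include 1 mM IP6 and 50 mM potassium HEPES at pH 7.0. Neutral pH yields cones and tubes, whereas keeping the acidic buffer would yield mainly spheres.

Add protein last, to 200 µM, and expect turbidity in seconds to minutes. After an hour at 37 °C, set aside a sample for electron microscopy. Spin the rest at 16,000 × g for ten minutes at room temperature and wash with complete assembly buffer.

**Verification:** This fix rests on limited evidence, and laboratories do not all agree. Compare total, supernatant and pellet fractions from each salt on a gel. Aggregates sediment too, so accept the preparation only after seeing ordered particles.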